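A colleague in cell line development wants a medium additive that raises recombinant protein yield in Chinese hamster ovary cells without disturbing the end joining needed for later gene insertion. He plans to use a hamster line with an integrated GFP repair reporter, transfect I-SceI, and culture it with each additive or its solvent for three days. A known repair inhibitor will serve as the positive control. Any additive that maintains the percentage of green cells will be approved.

The percentage on the cytometer combines cells that repaired a nuclease cut and restored GFP with cells that appear green for any other reason. Comparing additive with solvent measures a change in repair as long as that second group stays the same. If an additive enlarges it while suppressing repair, the total may barely move, and this plan would approve the very kind of additive it is meant to exclude.

There is a concrete reason to check. In human U251 EJ2-GFP cells, birabresib alone gives robust fluorescence by 72 hours. The artifact has not been established for hamster reporters or these additives, but an untested additive should not be presumed to leave background alone. The positive control shows only that the assay can respond to that particular inhibitor, and further replicates would simply reproduce any background.

The plan needs the following revision. For each additive, and each reporter line used, he should culture cells without I-SceI next to a solvent control that also lacks it. Both should run for the full three days, with the additive at its working concentration. Before approving anything, he should compare their GFP-positive percentages and judge any excess against the signal that I-SceI ordinarily produces. A sizable excess makes the result confounded.

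Those additives can be assessed with pre-cut, non-replicating reporter plasmids. The schedule that works in U251 and SF295 cells gives him a starting point for hamster cells: pretreat for 2 hours, transfect, and read by flow cytometry after another 24 hours. He should normalize to a transfection marker and to wild-type fluorescent protein plasmids transfected in parallel under every treatment, which is especially relevant for additives chosen to boost expression.

The review recommends proceeding with the extra cultures, keeping the original approval rule for additives with unchanged background and sending the confounded ones to the plasmid assay.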